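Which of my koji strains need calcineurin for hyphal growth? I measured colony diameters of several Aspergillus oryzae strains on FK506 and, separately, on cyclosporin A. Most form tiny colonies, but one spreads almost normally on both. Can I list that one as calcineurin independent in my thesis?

Not yet, because removing calcineurin will probably damage it more than either drug did. The compounds use different binding proteins, yet both can leave the enzyme partly active in one strain at doses that stop its relatives. Delete the catalytic subunit in each background and compare untreated mutants with their untreated and drugged parents. Then compare biomass in shaken broth, since a mutant's advantage on agar may vanish there, revealing still greater dependence. This expectation rests on limited evidence from a yeast, so those comparisons are your check for koji.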